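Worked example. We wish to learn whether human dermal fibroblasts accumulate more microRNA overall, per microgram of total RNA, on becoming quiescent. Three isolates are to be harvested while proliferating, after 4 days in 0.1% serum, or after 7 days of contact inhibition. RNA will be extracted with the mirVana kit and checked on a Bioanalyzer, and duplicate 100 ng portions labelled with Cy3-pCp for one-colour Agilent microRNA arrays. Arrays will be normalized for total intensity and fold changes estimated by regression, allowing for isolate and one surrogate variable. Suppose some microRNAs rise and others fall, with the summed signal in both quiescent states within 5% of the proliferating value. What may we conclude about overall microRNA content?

Total-intensity normalization rescales each array so that its summed signal matches the others. Because these arrays measure microRNAs, that sum is essentially the quantity we wanted to compare. If every microRNA doubled in quiescence, the scaling would erase the doubling.

We can therefore conclude nothing about overall microRNA content. Agreement within 5% is built into the analysis, and the rises and falls show only changes relative to the microRNA pool. Since equal masses of RNA were labelled, the unnormalized, background-subtracted sums could give a first indication. A sound answer needs synthetic spike-ins added in a fixed amount per microgram of total RNA before labelling, with the arrays normalized to those.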